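Untargeted metabolomics can get even the direction of a change in the NADP pool (NADP+ plus NADPH) wrong, despite replicates and matched controls. In cultured lung cancer cells with NRF2 knocked down, an untargeted workflow shows the pool rising, whereas a calibrated, targeted assay shows both forms falling. Reduced pentose phosphate pathway flux indirectly supports the fall. Reading the direction straight off the panel would therefore reverse the conclusion. This rests on a single case, so how often it happens is unknown.

The cause is also unknown. NADP cofactors are labile, and one possibility is that a general-purpose extraction fails to preserve them. Another is that harvesting shifts the pool differently in treated and control cells, since the misleading workflow trypsinizes cells before quenching them. Differences in comparator and normalization are not excluded either. Remeasure from fresh cultures, because rerunning old extracts cannot undo anything that happened during harvest or extraction.

1. Look at related metabolites in the panel. Nicotinamide riboside falling while NADP apparently rises is a warning, but such markers settle nothing, so remeasure either way.

2. Grow fresh cultures of the same treated and control groups. Five replicates per group is workable. Normalize to cell number, and compare both assays on that basis.

3. Use rapid quenching, cold extraction and calibrated measurement together. One workable way is to wash the cells twice with PBS, without trypsinizing, and quench on dry ice with acidified 2:2:1 acetonitrile:methanol:water containing 15N5-ADP as internal standard. NADPH degrades in acid, so promptly bring the pH to 8 with 2 M ammonium bicarbonate (3 volumes per 22 of extract). Freeze-thaw and sonicate three times, then centrifuge, keeping extracts on ice. Quantify NADP+ and NADPH separately by targeted LC-MS against calibration curves.

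4. If the assays disagree, trace [1,2-13C]glucose for independent evidence on NADPH production through the pentose phosphate pathway; this does not measure pool size. Spiking both groups with each form at extraction tests the targeted assay's recovery, but cannot reveal changes during harvest.

The problem does not extend to every metabolite: in the same cells, the untargeted direction for glutathione holds up. Whether it affects rapidly quenched untargeted workflows, other cells and perturbations, or NAD+ and NADH is not established, so check there too, unless your workflow is already validated for those cofactors in comparable samples.

Treat an untargeted NADP direction as provisional. If the targeted assay agrees, report it. If not, report the targeted result along with the discrepancy, unless unequal recovery could explain that result, in which case claim neither direction.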